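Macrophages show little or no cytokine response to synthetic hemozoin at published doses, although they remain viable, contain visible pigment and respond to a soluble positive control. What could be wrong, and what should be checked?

Quite possibly nothing is wrong with the cells. Clean synthetic hemozoin is a weak stimulus on its own, and some published responses reflect priming, contaminants or the parasite material attached to natural pigment. I'd consider these causes in order.

1. The cells may need priming. For IL-1β, give 100 ng/ml LPS for three hours, then pigment for six. For nitric oxide, try interferon gamma costimulation. Standard RAW 264.7 cells lack ASC, so use bone marrow macrophages or differentiated THP-1 cells for inflammasome work.
2. The crystals may be too large or clumped, since visible uptake doesn't guarantee activity. In cultured mouse macrophages, nanocrystals from rapid acid precipitation tend to be more potent per microgram than parasite-sized crystals (0.5 to 1 µm), probably through greater surface area, so published doses may not transfer. Check size by scanning electron microscopy, as infrared spectra won't reveal it. Sonicate, compare your synthesis with the published method, and verify the dose by measuring heme after dissolving a sample in NaOH.
3. The readout may miss the response. TNF can stay flat, so measure CXCL2 and CCL2 transcripts at two to six hours and protein at 24.
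4. Pigment may adsorb cytokine or disturb the assay. Spin supernatants and check recovery of a standard incubated with pigment.

The quickest test is one plate of primed and unprimed cells with 25, 100 and 400 µg/ml pigment, including vehicle, nigericin and silica or alum. If nigericin fails, suspect priming or the inflammasome. If only the particles fail, suspect phagosomal signaling. If only hemozoin fails, try a known active batch or natural pigment at equal heme doses before accepting that yours is simply inert.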